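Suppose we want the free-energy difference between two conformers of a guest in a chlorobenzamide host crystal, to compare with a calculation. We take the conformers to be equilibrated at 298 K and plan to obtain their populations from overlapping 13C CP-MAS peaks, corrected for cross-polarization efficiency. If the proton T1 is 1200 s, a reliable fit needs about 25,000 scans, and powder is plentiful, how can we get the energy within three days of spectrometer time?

The energy is ΔG = −RT ln(pB/pA), so we need populations that are both precise and representative of the original crystal.

Each scan draws on proton magnetization, which recovers during a delay d to a fraction 1 − exp(−d/T1). A total time t allows N = t/d scans. Signal grows as N and noise as √N. Writing x = d/T1 gives

signal/noise ∝ √(t/T1) × [1 − exp(−x)]/√x.

The second factor peaks when exp(x) = 1 + 2x, at x ≈ 1.3. Our experiment therefore takes 25,000 × 1.3 × 1200 s, or about 450 days, and no other delay improves it appreciably. However, for equal signal per scan and linewidth, the time is proportional to T1. Three days requires a T1 below about 8 s.

Dry ball-milling with CuCl2 can lower T1 about a thousandfold in benzamide:nicotinamide, without solvent or a detectable change of polymorph. Paramagnetic relaxation is a likely cause, though milling damage may account for much of it. The evidence is thin and involves a form that grinding produces anyway, so for our host both the new T1 and the structure must be measured.

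Mill one spare portion with 1.6 mol% anhydrous CuCl2 and one without, both dry at 30 Hz for 30 minutes. Measure their recovery curves, including long delays to find any slow fraction. Compare their linewidths and powder patterns with untreated material.

If the pattern changes or new peaks appear, try gentler milling. If both remain slow, try another loading or dopant. Otherwise, choose a fast portion that retains its resolution, preferring the one free of copper contamination. Acquire at 1.3 times its T1, fit both peaks and calculate ΔG.

Finally, a shift from 50:50 to 60:40 moves ΔG by about 1 kJ/mol, and unchanged diffraction does not exclude a modest population shift. Confirm the populations independently before assigning that energy to the untreated crystal.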